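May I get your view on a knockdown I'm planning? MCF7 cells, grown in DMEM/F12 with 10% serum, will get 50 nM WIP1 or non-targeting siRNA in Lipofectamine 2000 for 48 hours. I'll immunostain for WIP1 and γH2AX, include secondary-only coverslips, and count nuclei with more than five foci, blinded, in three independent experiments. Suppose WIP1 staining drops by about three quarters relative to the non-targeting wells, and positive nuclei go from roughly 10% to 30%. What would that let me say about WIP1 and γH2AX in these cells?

Let's start with what we would expect. MCF7 cells have amplified PPM1D and abundant WIP1, a phosphatase that removes the phosphate from γH2AX and dampens ATM signalling. Taking away most of it should allow foci from everyday DNA damage to become brighter and last longer, so a rise is plausible without any added damaging agent.

Could two days of lipid and siRNA produce the foci or shift WIP1 by themselves? They can stress cells, but our non-targeting wells receive the same lipid, RNA dose and exposure. That stress is already included in the 10% baseline and in the reference WIP1 signal. To explain another twenty percentage points, it would have to differ greatly between matched wells, which is unlikely. Untransfected cells would tell us how much of the baseline comes from delivery, but we don't need them for this comparison.

We should also consider a sequence-specific off-target effect, which the non-targeting RNA cannot reproduce. That is possible at 50 nM, but it would have to cause most of a threefold increase when the intended target is substantially depleted and already known to act on this mark. It is the less likely explanation, and a second independent siRNA or a resistant rescue construct would firm up the attribution.

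So we could say that WIP1 knockdown roughly triples the fraction of MCF7 nuclei with more than five γH2AX foci under these conditions, supporting the conclusion that WIP1 normally restrains γH2AX without an added genotoxic treatment. The staining drop supports an effective knockdown, and the design suits that claim. We would stop short of saying that there are three times as many DNA breaks, or that we have shown direct dephosphorylation, because focus counts reflect both the formation and the removal of the signal.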